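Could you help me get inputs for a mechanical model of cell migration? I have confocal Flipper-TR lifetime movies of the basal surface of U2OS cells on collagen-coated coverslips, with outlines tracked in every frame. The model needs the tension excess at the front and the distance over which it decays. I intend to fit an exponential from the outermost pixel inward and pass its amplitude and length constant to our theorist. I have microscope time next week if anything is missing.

Use that session for actin-arrested controls, because your exponential would largely describe adhesion geometry. The attached underside has a lifetime roughly 0.25 ns below that of unattached membrane, which enters the optical section at the cell boundary. The resulting rim spans 1–2 µm and needs no actin activity. Fitting it would give your theorist too large an amplitude and too short a length.

First, treat cells with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, matching shapes to untreated cells, ideally on micropatterns. Confirm that the rim persists while the long slope disappears.

Next, select untreated sectors advancing faster than 0.2 µm/min. Profile both groups at least 10 µm inward and subtract the arrested profile at each distance.

Then fit the remainder beyond the rim, starting with a straight line. Expect a decline over roughly 10 µm. Its slope and reach are your model inputs.

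This subtraction is established on patterned cells, so check that your unpatterned controls keep comparable outlines. Finally, calibrate in U2OS before converting nanoseconds to tension, since lipid composition also affects lifetime.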